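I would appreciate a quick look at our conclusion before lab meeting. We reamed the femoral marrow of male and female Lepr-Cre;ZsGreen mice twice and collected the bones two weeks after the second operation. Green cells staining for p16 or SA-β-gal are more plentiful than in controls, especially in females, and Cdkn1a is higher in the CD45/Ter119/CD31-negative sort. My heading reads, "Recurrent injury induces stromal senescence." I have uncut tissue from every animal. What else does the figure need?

It needs perilipin, because I suspect most of those positive green cells are adipocytes. They arise from stroma after repeated reaming, keep ZsGreen, and look stromal at their edges. Females can build up more marrow fat, which would fit your observation. The sort discards most mature adipocytes, so Cdkn1a cannot tell you what stained.

1. Cut new sections and combine each marker with perilipin and LepR antibodies. Trace every positive nucleus to its cell in three dimensions.
2. Tally green adipocytes, LepR-positive perilipin-negative stroma, and other green cells, recording totals (N) and positives (P) per marrow area for each mouse.
3. Plot N, P/N, and each type's share of positives against controls, split by sex.
4. If you have p16-creER reporter mice, repeat the injury and identity stains, giving tamoxifen two days before collection.

Your heading requires at least a higher stromal P/N. If fat dominates, write, "Recurrent injury increases senescence-associated markers mainly in Lepr-lineage adipocytes." My expectation rests on limited evidence, so let your counts decide.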